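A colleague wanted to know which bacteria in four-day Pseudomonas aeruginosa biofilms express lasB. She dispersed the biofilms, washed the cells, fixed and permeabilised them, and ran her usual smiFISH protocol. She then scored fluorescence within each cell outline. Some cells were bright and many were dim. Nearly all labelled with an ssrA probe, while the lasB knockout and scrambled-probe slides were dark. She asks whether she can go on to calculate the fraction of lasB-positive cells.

Set the positive threshold from the knockout cells, imaged with identical settings, and go ahead with the count. Subtract local background, divide the number of cells above threshold by the number scored, and report the variation across independent biofilms.

Dim signal in a biofilm does deserve suspicion when the target is RNA on extracellular DNA fibres. There the DNA blocks the probes, and a titrated partial digestion with DNase I, around 0.05–0.1 mg/mL for 30 minutes at 37°C, is needed to uncover it. Her targets, however, are inside washed, permeabilised cells. They are not bound to matrix fibres, so that source of false negatives is absent and there is no reason to add the enzyme.

Her controls support the ordinary reading. Widespread ssrA labelling shows that probes enter the cells, and the dark negative slides support specificity. She can treat the dim cells as having little or no detectable lasB mRNA at the time of fixation and keep her protocol as it is.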